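Motor biochemists might expect a myosin pulldown to recover the motor's main partners. It can instead retain just the tightest binder and miss calmodulin, which occupies most sites in the working motor. The washes probably carry it off.

Likewise, using EDTA to remove part of ATP synthase from cyanobacterial membranes also removes their loosely docked light-harvesting antennae, so dim-light rates understate the treatment's benefit. Both procedures take away more than was intended.

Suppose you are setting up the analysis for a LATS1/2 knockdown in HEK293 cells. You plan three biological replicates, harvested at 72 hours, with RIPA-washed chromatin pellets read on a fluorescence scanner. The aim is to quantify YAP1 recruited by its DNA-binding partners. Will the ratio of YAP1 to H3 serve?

That ratio compares a weakly held component with a firmly held one after washing. YAP1 may depart like calmodulin or the antennae while H3 stays, understating binding and perhaps hiding the knockdown's effect. Adding protein back, as in those assays, cannot recover this measurement. Losses differ among labs for unknown reasons, so establish ours first.

1. For localization alone, fractionate normally and check against immunofluorescence.
2. For chromatin binding, crosslink rinsed, intact cells with 1 mM DSP for 30 minutes. Quench with Tris for 15.
3. Lyse with 6 M guanidine, pellet, and rinse five times in PBS.
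4. Sonicate in sample buffer with DTT and heat at 70°C for 10 minutes.
5. Before interpreting ratios, confirm actin depletion and compare with both uncrosslinked samples and imaging.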